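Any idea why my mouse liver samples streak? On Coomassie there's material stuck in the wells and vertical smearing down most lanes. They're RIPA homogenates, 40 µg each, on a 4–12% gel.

My best bet is that the homogenates aren't fully cleared. Liver in RIPA carries plenty of genomic DNA, fat and debris, which lodge in the wells and bleed protein down the lanes throughout the run.

Pipette a little lysate and look at it. If it's stringy, that's DNA, so sonicate on ice for three 10-second bursts, or use Benzonase with 2 mM magnesium. If it's cloudy or has a creamy top, that's debris or fat. Either way, spin at 16,000 × g for 20 minutes at 4 °C, take the middle layer without touching the fat or pellet, and spin that again. Repeat the protein assay afterwards, since turbidity inflates it.

Overloading may be adding to it, as 10 to 20 µg is plenty for Coomassie. The other candidate is aggregation during sample preparation, because liver is rich in membrane proteins that clump when boiled. Heat at 70 °C for 10 minutes with fresh 50 mM DTT, and spin just before loading.

One gel should sort this out. Run one sample as it is, recleared, and recleared with the gentler heating, each at 15 and 40 µg. If the ladder smears too, replace the running buffer and gel. If only the samples still streak, methanol/chloroform precipitation will remove lipid, salt and detergent. For future preps, use about 1 ml of RIPA per 50 mg of liver.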